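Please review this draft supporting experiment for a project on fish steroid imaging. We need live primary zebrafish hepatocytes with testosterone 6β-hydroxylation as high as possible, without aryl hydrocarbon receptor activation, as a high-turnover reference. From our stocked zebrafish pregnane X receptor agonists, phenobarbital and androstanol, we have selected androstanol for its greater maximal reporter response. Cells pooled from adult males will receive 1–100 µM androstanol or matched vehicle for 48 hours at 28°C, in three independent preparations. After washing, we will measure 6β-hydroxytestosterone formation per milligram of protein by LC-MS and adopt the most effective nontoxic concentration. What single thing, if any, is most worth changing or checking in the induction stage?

Your choice of receptor is sensible, since the pregnane X receptor regulates CYP3A, the likely main source of this activity. Neither compound is a typical aryl hydrocarbon receptor ligand. Pooled males, matched vehicle and independent preparations cover the main background variation, and your concentration series allows you to reject toxic doses.

The less secure step is getting androstanol to remain at the receptor for 48 hours. It is very hydrophobic, so some may adsorb to plastic or precipitate at the highest doses. What enters the cells meets a system specialized for clearing steroids. Its free 3-hydroxyl is available for glucuronidation or sulfation, and the CYP3A you induce may oxidize it as well. The products would probably be exported and inactive. Typical reporter lines have much less of this capacity, so the greater maximal response there need not carry over to primary hepatocytes.

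I don't know the clearance rate in your cultures, and it will depend on cell density, but depletion within hours is plausible. You would then get a brief pulse of transcription, with induction fading before the assay. Going up to 100 µM might compensate, but solubility and toxicity limit that remedy. Phenobarbital is much more water-soluble and generally slowly metabolized, so a weaker but sustained stimulus could yield more enzyme.

Any androstanol surviving in the cells could also compete with testosterone, although washing and metabolism make that a lesser concern. Your LC-MS assay would measure the resulting activity correctly, but an androstanol-only series would still select a best dose without revealing that the other inducer did better.

The main risk is that hepatocyte clearance of androstanol leaves you with a submaximal reference. The one change I would make is to run a phenobarbital concentration series, spanning its own reporter-active range, in the same three preparations, and choose the inducer by 6β-hydroxylation at 48 hours.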